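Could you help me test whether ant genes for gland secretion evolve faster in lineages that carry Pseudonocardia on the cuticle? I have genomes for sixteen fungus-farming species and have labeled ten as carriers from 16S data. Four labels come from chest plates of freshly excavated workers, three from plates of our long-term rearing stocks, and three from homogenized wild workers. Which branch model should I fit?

Fix the labels before choosing a model, because six are unsupported. Captive ants can gain cuticular Pseudonocardia that their wild relatives lack, and strain retention in Acromyrmex does not vouch for other genera. Homogenates may be positive because of nearly identical gut bacteria.

Recode those six species as unknown. To resolve them, preserve newly emerged workers and foragers at several wild nests each, then sequence propleural plates and guts separately. Consistently positive plates mean presence, and adequately sampled negative plates mean absence. Check your six noncarriers likewise, then compare rates among resolved species only.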